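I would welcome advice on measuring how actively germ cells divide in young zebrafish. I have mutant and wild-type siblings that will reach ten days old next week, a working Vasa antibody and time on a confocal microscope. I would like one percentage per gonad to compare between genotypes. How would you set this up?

Most people would soak larvae in EdU and trust labeled soma as their control. However, multiplying germ cells can stay blank while that control looks excellent. Pair Vasa with phospho-histone H3 instead, using tyramide amplification and including nuclei stained throughout. Scored this way, positives are plentiful, around half of wild-type germ cells at your age. Divide positive germ cells by all germ cells and multiply by 100, comparing matched stages. Reports from other laboratories are mixed, so verify your readout against germ cell counts every second day from day 8 to 14.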